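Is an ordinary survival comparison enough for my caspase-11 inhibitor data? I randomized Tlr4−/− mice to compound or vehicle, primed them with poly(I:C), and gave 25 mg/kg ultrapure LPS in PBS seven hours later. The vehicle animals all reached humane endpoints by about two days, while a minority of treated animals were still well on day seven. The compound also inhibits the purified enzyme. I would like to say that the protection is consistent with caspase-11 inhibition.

Go ahead with Kaplan–Meier curves and a log-rank test of compound against vehicle. Count humane endpoints as events, censor survivors on day seven, and report group sizes and survival proportions with confidence intervals.

This model becomes misleading when the challenge is mild enough that losing TLR4 is itself protective, which can happen even after poly(I:C). A TLR4 antagonist can then rescue wild-type mice and be mistaken for a caspase-11 inhibitor. Your animals are Tlr4−/−, however, and the vehicle group succumbed. Death in your experiment evidently did not need the receptor, and the compound had no TLR4 to block. You have no reason to spend more mice on another dose titration.

A week of observation also covers the slower decline of this genotype. Rescue of a minority is reasonable, since even deleting caspase-11 gives only partial protection against such a challenge.

If the test supports a difference, your proposed wording is fine. Present the enzyme data beside the curves, because survival alone would also fit a downstream target such as gasdermin D.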